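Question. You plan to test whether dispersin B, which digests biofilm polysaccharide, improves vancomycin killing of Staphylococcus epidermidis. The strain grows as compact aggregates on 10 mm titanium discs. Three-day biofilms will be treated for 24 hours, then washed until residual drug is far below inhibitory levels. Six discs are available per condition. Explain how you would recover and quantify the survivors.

Model answer. Antibiotic carried onto the agar is the obvious concern, but the washing deals with that.

More troublesome is that the treatment attacks whatever holds the counted objects together. A method that cannot see inside a group records more objects when groups divide, although the population is unchanged. Fish spotters probably do something similar when they log a nearby patch of schools as several sightings and a distant patch as one.

Here a colony corresponds to a sighting, since it may arise from one bacterium or a whole aggregate. If dispersin B leaves smaller aggregates, the same survivors will yield more colonies, and an effective combination could be rejected. DNase probably has this effect on Staphylococcus aureus despite routine homogenization. For the present enzyme and species, it is a suspicion to test.

Unchanged or increased counts cannot rule out a benefit until dispersal has been separated from killing. I would use vehicle, enzyme-only, vancomycin-only and combination arms, scraping and homogenizing the biofilms and also counting cells recovered from the treatment fluids and washes. An excess of colonies with enzyme alone over vehicle would suggest dispersal, though no excess would not exclude it. I would therefore examine each homogenate microscopically. If aggregation differed, I would sonicate half of each sample gently, choosing a duration at which counts level off and a dispersed control culture loses no viability. Only equal counts at matched particle sizes would justify reporting no detectable extra killing.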